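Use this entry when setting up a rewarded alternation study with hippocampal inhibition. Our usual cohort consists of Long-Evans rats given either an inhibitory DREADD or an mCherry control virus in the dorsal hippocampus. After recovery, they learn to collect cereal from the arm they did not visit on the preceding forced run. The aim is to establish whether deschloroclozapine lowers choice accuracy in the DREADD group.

1. Book time for both stationary and rotated testing from the beginning. Inhibition is incomplete, and seams or scuffs on a stationary maze can support good scores however thoroughly you clean.
2. Mount a symmetrical plus maze on a turntable in view of landmarks. Turning a rigid T would displace the start.
3. Follow about twelve ordinary eight-trial sessions with four or more undrugged rotation sessions, so that the procedure is familiar on test days.
4. On rotated trials, close north and give the forced run from south. With the rat removed, make a quarter-turn or half-turn. Balance angle, direction, and sample side, never using one value three times running, so that no physical arm predicts food.
5. Close the arm now at north and release from south after about 10 seconds. Bait and score the room location opposite the sample, because location is what you are testing.
6. Give both groups ligand and vehicle on both tasks, counterbalanced and with identical handling and delays, to keep comparisons fair.
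7. Confirm that controls remain well above chance, leaving room for a deficit, then test virus by drug in each task.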